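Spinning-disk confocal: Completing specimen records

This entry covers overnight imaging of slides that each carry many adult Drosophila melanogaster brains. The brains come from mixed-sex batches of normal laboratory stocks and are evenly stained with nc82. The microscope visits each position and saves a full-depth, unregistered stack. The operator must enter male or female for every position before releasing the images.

Full-depth stacks include the protocerebrum, where informed observers can read sex with essentially 100% accuracy.

1. Open references of known sex at matching depths, because the cue is relative size.
2. Inspect the ring around the mushroom body peduncle, the arch above the central complex and their lateral junction first. Their male enlargement is statistically stronger than DA1's, so glomeruli alone omit the best evidence.
3. Check the dorsal midline's pars intercerebralis, then DA1, to avoid trusting one cue.
4. Enter male where these regions are enlarged, and female otherwise.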